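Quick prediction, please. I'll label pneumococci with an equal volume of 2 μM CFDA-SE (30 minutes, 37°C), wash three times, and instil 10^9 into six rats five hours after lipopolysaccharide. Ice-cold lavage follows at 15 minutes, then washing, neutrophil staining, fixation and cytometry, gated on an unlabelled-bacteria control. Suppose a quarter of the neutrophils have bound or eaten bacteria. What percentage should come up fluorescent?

I'm borrowing a dye best known for labelling lymphocytes, so I first ask whether pneumococci have what it needs. It must enter the cell, be cleaved by esterases and attach to protein amines. Pneumococci have no outer membrane to exclude it, their capsule is permeable to small molecules, and they have esterase activity. A bacterium holds far less dye than a lymphocyte, and 1 μM final is modest, so brightness is my main question. Still, with 10^9 organisms instilled, a positive neutrophil will usually carry several cocci. Phagosomal acidity can dim fluorescein, but neutrophil phagosomes stay near neutral early on, and the cold lavage stops things at 15 minutes. I'd expect only a few weakly loaded cells to be missed.

Could dye escape and stain bystanders? Pneumococci do autolyse, and some unbound dye leaks out. But three washes remove most free reagent, the reactive ester is largely spent by instillation, and what escapes is mainly charged or protein-bound fluorescein that enters cells poorly. To inflate the count, it would have to lift empty neutrophils over the gate within 15 minutes, despite dilution in the lung and further washing. I think that is unlikely.

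Surface-bound bacteria will fluoresce too, but the stated quarter already includes them.

So I'd expect about 25% of the neutrophils to come up fluorescent, perhaps slightly fewer, and I'd describe them as having bound or ingested bacteria.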